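How inactive is something that was designed to be inactive?

A plant hormone receptor rebuilt to recognise a synthetic chemical still responds weakly to high doses of its old hormone, probably because the binding pocket keeps some affinity. Two supposedly independent switches in one cell therefore cross-talk.

Plant cells given an inducible gene for making the growth hormone auxin can form extra callus tissue with no inducer, because a little expression suffices. Using them as the baseline hides the gene's benefit. In each case, a designed zero turns out to have an effect.

**Exercise**

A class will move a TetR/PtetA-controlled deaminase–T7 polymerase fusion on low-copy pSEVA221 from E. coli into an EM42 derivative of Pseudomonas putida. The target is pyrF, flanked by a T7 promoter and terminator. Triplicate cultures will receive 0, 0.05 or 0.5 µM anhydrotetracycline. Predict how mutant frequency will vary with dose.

**Solution**

The zero-dose point is presumed silent by design, like the rebuilt receptor given hormone or the uninduced plant cells. Whatever activity survives lifts the bottom of a response curve. Here, fusion made without inducer would flatten the curve, and students might dismiss its mutants as spontaneous.

The analogies suggest only a raised baseline, but this particular cassette goes further, for reasons unknown. Although regulated in E. coli, it can be almost fully on in this lineage. Expect about 1-fold induction, and hence a flat line, whose height depends on the deaminase and on whether uracil repair is intact.

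Results elsewhere are mixed, and some cassettes of the same name do respond, so verify the prediction. Express GFP from the same cassette and backbone in both hosts, with zero or 0.5 µM inducer for two hours. Include empty-vector cells, and calculate (induced − empty)/(uninduced − empty) from cytometry medians. Run the dose series only if the peaks separate.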